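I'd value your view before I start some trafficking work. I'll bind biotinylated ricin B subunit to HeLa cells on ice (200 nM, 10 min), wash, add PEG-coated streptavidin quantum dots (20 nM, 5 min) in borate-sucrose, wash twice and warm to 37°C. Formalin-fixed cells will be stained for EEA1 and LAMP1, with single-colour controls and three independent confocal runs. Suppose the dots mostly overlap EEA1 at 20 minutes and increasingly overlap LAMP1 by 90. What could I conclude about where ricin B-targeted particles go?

If the conclusion proved wrong despite clean single-colour controls, the likeliest unseen step would be dot binding, since those controls cannot show that the dots attached through ricin B. Untargeted dots could also reach endosomes and lysosomes. To mislead, however, they would have to make up a substantial share of the signal. PEG suppresses sticking, exposure is only five minutes at 20 nM on chilled cells, and free dots are washed away before warming. Against rapid streptavidin capture by abundant surface-bound lectin, that share should be small. Omitting ricin B or competing with lactose would readily confirm this.

A second possibility is that multivalent dots cluster the lectin and redirect it. That is quite plausible, but it would only undermine a claim about free ricin B, whereas the question concerns the particles themselves.

The supported conclusion is therefore that ricin B-targeted dots are internalised, pass through EEA1-positive early endosomes by about 20 minutes, and increasingly reach LAMP1-positive late endosomes or lysosomes by 90 minutes. The data would not identify the entry mechanism, show that the lectin remains attached, or exclude minor recycling or Golgi-directed fractions.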